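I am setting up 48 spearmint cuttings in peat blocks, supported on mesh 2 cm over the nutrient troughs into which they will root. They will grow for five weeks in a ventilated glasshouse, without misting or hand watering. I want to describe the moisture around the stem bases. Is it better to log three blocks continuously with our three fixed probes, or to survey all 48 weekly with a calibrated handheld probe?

Following a few units works when they all get their water in the same way. Yours will each build their own link to the supply, out of flexible strands. Such strands carry little liquid along their surfaces when apart, but when surface tension zips them together, the grooves between them become a wick. Small accidents of arrangement can therefore split identical units into very different groups.

Whether a mint block is wet may thus depend on how its roots happen to hang. Three logged blocks could all fall in one group, giving you smooth, consistent traces that misrepresent much of the bench.

I would survey all 48. Chrysanthemum pots at this height can be under 30% water by volume before roots cross, and over 70% once even three roots have joined into a bundle. Mint's fibrous roots make something similar plausible, though those figures may not carry over.

Start just after transplanting, and take readings without moving the blocks, as lifting may create bundles. Beside each reading, note whether the roots are short of the solution, entering it separately or forming a continuous wet bundle. Give the number of blocks and the moisture for each category. At the end, part the bundles beneath a few blocks and keep measuring. They should dry relative to the untouched ones if root wicking is responsible.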